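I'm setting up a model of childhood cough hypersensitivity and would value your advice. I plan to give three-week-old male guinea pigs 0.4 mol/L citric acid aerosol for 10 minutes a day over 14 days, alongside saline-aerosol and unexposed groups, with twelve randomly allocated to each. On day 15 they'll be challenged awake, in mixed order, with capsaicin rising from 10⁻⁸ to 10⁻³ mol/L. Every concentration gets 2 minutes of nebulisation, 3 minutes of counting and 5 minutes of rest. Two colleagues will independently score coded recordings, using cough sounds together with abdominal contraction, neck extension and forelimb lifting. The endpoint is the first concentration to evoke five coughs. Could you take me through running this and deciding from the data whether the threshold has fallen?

Let's sketch day 15 first. Six tenfold steps at ten minutes each take an hour per animal, so we need 36 chamber-hours, meaning parallel chambers or staggered starts balanced across groups. We'll acclimatise everyone, fix nebuliser output, and challenge about 24 hours after the last exposure. Capsaicin needs a solubiliser, such as ethanol with Tween 80, which we'll hold constant and test alone first.

Could ascending doses desensitise the reflex? Somewhat, but the early doses are weak, every group gets the same sequence, and we stop at threshold. Erasing a real shift would take much stronger desensitisation in the acid group, which seems unlikely.

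We'll use the same three-minute counting window throughout, reconcile scoring disagreements before decoding, and stop for respiratory distress. Each animal contributes its first concentration giving at least five coughs. Those never reaching five are recorded as above 10⁻³ mol/L and kept in the analysis.

The design works as planned. Because thresholds fall on discrete steps, we'll plot the cumulative fraction responding at each concentration and compare acid with saline using an exact rank test allowing ties, or ordinal regression. A shift towards lower concentrations, with a confidence interval excluding no effect, shows that the threshold has fallen. Saline versus unexposed tells us whether aerosol handling contributed.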